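A modeller would naturally assume that shuffling a trained neural network's connections removes only what it has learned. Yet shuffling can also leave strongly driven neurons short of inhibition, probably destabilising them. Performance collapses and learned wiring looks indispensable, although a properly balanced random network can do nearly as well.

An enzymologist may likewise assume that swapping an enzyme's stem for an equally long flexible chain removes only its sequence. Activity falls, possibly through misfolding, whereas a chain with about half as many residues preserves it. Each control carries unintended damage, which exaggerates the tested feature until that feature is removed another way.

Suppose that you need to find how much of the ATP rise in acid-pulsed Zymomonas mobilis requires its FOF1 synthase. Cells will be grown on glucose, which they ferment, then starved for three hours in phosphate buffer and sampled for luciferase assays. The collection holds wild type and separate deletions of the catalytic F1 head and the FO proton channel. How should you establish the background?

Either deletion is an attempt to remove one capacity cleanly, as the shuffle and the stem swap are. Here the capacity that must survive, like stable firing or folding, is making ATP without the synthase. If it is lost, the background may read too low and the synthase's share too high.

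Analogy cannot pick the strain. Limited evidence in this organism shows that the starved F1 deletion can be both flat after acid and weak on glucose, while the FO deletion can use glucose normally and retain a smaller acid response. Neither behaviour is explained. Flatness therefore does not qualify a blank.

1. Grow all three strains near pH 6 with matched aeration.
2. Divide each starved batch among acid (a 3.5-unit drop), mock and 5 mM glucose.
3. Calculate changes in ATP per biomass, less the mock change.
4. Reject as background any mutant responding poorly to glucose. If both fail, give no share.
5. Subtract a qualifying mutant's acid response from wild type's for a provisional estimate, reporting its residual rise as unexplained.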